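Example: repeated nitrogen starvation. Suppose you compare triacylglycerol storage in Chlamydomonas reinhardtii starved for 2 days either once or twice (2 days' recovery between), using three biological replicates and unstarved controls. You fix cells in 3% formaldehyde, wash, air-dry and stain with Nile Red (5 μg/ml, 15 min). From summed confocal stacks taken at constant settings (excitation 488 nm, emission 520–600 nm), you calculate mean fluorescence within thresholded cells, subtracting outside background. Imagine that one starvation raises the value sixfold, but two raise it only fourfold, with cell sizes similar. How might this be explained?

Let's first ask whether the missing signal has to be triacylglycerol. Chlamydomonas is full of chlorophyll, and Nile Red also enters membranes, both of which change during starvation. However, chlorophyll emits mainly around 680 nm, well beyond our 600 nm cutoff, and dye in polar membranes is dimmer and shifted towards the red. Our window therefore favours neutral lipid droplets, though some membrane signal will get through.

We can put a size on that. If we call the unstarved value one, we are comparing six with four. Even if the whole unstarved signal were background and all of it vanished, we would explain only half the gap. Starvation would have to create a large new source of fluorescence, and do so mainly the first time, which is unlikely when chlorophyll and thylakoids are being broken down.

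We might also wonder whether drying distorts droplets or changes dye entry. But all samples are fixed and dried alike, and summing the stacks makes us fairly insensitive to droplets merging. Losing roughly a third of the signal selectively in one starved group would take a substantial difference that we have no reason to expect. Similar cell sizes also rule out simple dilution over a larger area.

So the likeliest reading is that twice-starved cells really store less triacylglycerol, roughly a third less by this semiquantitative measure. Two days of recovery may not fully restore their photosynthetic machinery and membranes, leaving less fixed carbon and less membrane lipid to convert. Alternatively, they may have acclimated, building nitrogen reserves during refeeding that delay the next response, or sending more carbon into starch. These data cannot choose between the mechanisms. We could separate them by measuring chlorophyll, photosynthetic efficiency and nitrogen per cell just before each starvation, then following starch and triacylglycerol through it.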